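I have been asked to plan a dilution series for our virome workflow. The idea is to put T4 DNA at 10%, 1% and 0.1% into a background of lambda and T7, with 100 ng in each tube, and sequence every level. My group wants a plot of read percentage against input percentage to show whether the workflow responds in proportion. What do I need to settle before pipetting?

Ordinarily I would set the inputs by Qubit and judge the points against the identity line, but that could make sound libraries look faulty. T4's cytosines are hydroxymethylated and glucosylated, and single-stranded ligation gives it about two to three and a half times the share that Qubit implies. The excess is strongest at low input, where much of my series sits. Qubit may be under-reading the stock, although shearing or ligation could also favor T4.

First, I'll specify single-stranded ligation, with the same protocol for every tube. Multiple displacement amplification would shrink T4's share a hundredfold or more by comparison, even in a half-hour reaction. Nextera would shrink it two- to tenfold.

Second, I'll RNase-treat and clean the T4 and lambda stocks side by side, so that leftover RNA doesn't confuse the absorbance readings.

Third, I'll measure each by NanoDrop and Qubit and divide the former reading by the latter. If T4's ratio remains well above lambda's, T4's ratio divided by lambda's becomes my provisional factor, k.

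Fourth, I'll pool by Qubit mass, m, and predict each share as k × m over the sum of k × m, with k = 1 for lambda and T7. Supposing that T4's k is 3, the top tube gives 30/(30 + 90), or 25%. The others give about 2.9% and 0.3%. These predictions could miss by twofold, and switching to NanoDrop masses wouldn't guarantee proportional recovery either.

Finally, I'll check that lambda and T7 hold their expected ratio throughout the series. If they do, and T4 runs high by about the predicted amount, I have no reason to remake the libraries.

I'll label the horizontal axis as nominal Qubit input, draw the predicted curve beside the identity line, and tell the group now to expect T4 above the diagonal.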